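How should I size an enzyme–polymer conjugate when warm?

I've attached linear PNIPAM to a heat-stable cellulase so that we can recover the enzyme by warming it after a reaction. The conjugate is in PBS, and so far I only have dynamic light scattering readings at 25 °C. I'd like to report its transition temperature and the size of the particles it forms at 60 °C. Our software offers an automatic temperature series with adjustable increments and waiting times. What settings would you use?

Use a fast jump for the hot size and a separate stepped run for the transition. Uncrosslinked PNIPAM, including its protein conjugates, forms smaller particles when heated faster. A slow automatic series gives a size specific to that schedule. Long waits don't erase heating history in water, and in PBS they can allow hours of aggregation, potentially to micrometre sizes.

1. Fix the concentration for all runs, since more concentrated PNIPAM can form larger globules. Prepare a control in water too.
2. Collect five readings at 25 °C, about 10 seconds apart. Inspect the volume distribution. A peak around 10–25 nm can indicate free polymer, although your conjugate may overlap it.
3. Go straight to 60 °C at about 10 °C/min or faster. This is the step that matters most, so record how fast the liquid really warms.
4. Allow about 30 seconds, then collect five readings. You can wait out drift in water, but read the PBS sample promptly, since a rising size may mean aggregation.
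5. Cool to 25 °C and check that the starting distribution returns. Run three to five cycles. Precipitates formed in salt may need prolonged cold storage to redissolve, so use fresh aliquots if recovery fails.
6. For the transition, step by 1 °C from 30 to 36 °C, then measure at 38, 40 and 60 °C. Expect a larger endpoint. The effective rate is each increment divided by its combined ramp, hold and reading time.
7. If the endpoints differ, run continuous ramps from 0.1 °C/min to your maximum, resetting at 25 °C each time. Fit hot diameter = a − b·log₁₀(rate). That relationship isn't established for conjugates, so check that it describes yours.
8. Report both diameters with the heating rate, weighting, medium and time since heating. Percentage reduction is 100 × (1 − hot diameter/cold diameter), but it will be negative if your dissolved conjugate assembles into larger particles, in which case the diameters are clearer.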